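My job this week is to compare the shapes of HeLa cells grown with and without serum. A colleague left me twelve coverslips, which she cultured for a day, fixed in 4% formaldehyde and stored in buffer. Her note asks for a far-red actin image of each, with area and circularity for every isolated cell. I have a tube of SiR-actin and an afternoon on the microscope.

Could the stain change these outlines? SiR-actin can make living HeLa cells bleb and form aggregates over several hours, or faster with verapamil, and for live work I would choose SiR-XActin. But these cells were fixed before meeting any dye, so they cannot remodel actin or bleb in response. SiR-actin suits them, being brighter on fixed cells and surviving washes. I will stain every coverslip at 500 nM, rinse, and image with identical settings. Then I will calculate 4π × area / perimeter² and compare the conditions.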